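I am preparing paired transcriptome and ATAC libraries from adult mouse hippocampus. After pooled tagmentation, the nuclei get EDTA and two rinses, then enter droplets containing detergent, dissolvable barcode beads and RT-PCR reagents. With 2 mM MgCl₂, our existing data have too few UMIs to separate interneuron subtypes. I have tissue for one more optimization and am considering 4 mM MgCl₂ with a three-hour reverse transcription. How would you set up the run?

In a shared droplet, conditions that favor cDNA synthesis also raise ATAC background. Both of your changes would tend to reduce the fraction of reads in peaks (FRiP). Transposase that outlasts the rinses probably resumes cutting once it has magnesium, and spare adapters can prime unwanted amplification.

1. Go to 4 mM MgCl₂, with two suppressors already in the master mix. Use 1 µM decoy duplex, unamplifiable by your primers, to trap Tn5. Use 0.5 µM oligonucleotide complementary to the Tn5 adapter, with a 3′ block. These are final concentrations after the streams merge.
2. Begin with 90 minutes at 42°C for reverse transcription, and fill the Tn5 gaps before any denaturation.
3. Divide your preparation among five conditions: 2 mM, plain 4 mM, and 4 mM with decoy, blocker or both.
4. Downsample to equal depth. Look for FRiP close to the 2 mM condition without losing the UMIs gained at 4 mM, and verify that the blocker leaves barcoding intact.

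Either additive may suffice, and synergy is unproven, but I would default to both. The chemistry is compatible with brain, although your controls must establish how much it rescues there.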